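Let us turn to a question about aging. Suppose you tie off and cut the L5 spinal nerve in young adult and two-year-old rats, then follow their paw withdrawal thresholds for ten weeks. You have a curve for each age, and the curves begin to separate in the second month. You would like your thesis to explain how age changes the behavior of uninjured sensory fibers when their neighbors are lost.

Which fibers are in that paw by the second month? You remember pulling the knot tight, but axons can grow around a knot. In rats, L5 can be conducting from the sciatic nerve again in a fortnight and be back in the paw within three or four weeks. Your age groups might differ in regeneration, and a withdrawal threshold cannot tell you. Nor should you assume that old animals follow that timetable. Check both ages.

Here is how. Immediately after transection, inject DiI into the paws of companion animals. At the time your curves separate, look for dye in L5 ganglion neurons as evidence of reconnection. Look on the ventral side of the ligature with a dissecting microscope, too. The young strand is so translucent that you could dissect straight through it. For functional evidence, finish by recording from fine, centrally cut filaments throughout the L5 dorsal root while you stimulate the sciatic nerve and touch the skin.

Keep your behavioral probe on one spot in L4 territory, but remember that dermatomes overlap. From about week three, unless you have ruled out L5, your thesis must allow for both spared and regenerated fibers.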